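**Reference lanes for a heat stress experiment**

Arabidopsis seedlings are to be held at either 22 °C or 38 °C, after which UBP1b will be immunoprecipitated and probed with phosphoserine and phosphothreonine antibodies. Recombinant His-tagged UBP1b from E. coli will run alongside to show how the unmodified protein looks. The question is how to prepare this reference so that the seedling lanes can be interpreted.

Most people would load the purified protein directly, reasoning that it has no kinase domain. However, bacterially made UBP1b can already hold phosphate on serine, threonine and tyrosine, and both its bands react with these antibodies. Treating that signal as zero could conceal real phosphorylation in seedlings.

Incubate 10 nmol with 2000 units of lambda phosphatase in 50 µL of buffer containing 2 mM MnCl2 (30 °C, 1 hour). Blot about 5 µg before and after treatment, with a known phosphoprotein handled identically to validate the reagents.

Qualitatively, the lower band clears, whereas the upper weakens but survives extra enzyme. It is unsettled whether this residue is phosphate or antibody background, and tyrosine removal is unproven.

Judge the effect of heat against the 22 °C seedlings. If the reference is blank, or becomes so, use it as a negative for these antibodies only, after removing or inhibiting any phosphatase. If it still reacts, withhold the label "unphosphorylated" until mass spectrometry or a Phos-tag gel justifies it.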